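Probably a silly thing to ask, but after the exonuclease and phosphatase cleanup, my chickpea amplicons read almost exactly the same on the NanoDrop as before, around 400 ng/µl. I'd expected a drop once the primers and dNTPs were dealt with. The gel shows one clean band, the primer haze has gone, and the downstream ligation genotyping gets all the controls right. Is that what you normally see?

Yes, that's normal, and your cleanup has worked. The enzymes disable the leftovers but remove nothing from the tube. The exonuclease cuts primers into nucleotides, and the phosphatase strips the phosphates from those and the dNTPs. The bases are what absorb at 260 nm, and they are all still there, so the reading barely changes.

Much of that 400 ng/µl therefore comes from leftover nucleotides, since a typical PCR yields only tens of ng/µl of amplicon. The vanished primer haze, single band and correct controls are the evidence that counts.

If you ever need the real concentration, there are three easy options:

- A double-stranded DNA dye assay, such as Qubit or PicoGreen, is best because it ignores free nucleotides. Use 1 to 2 µl of the treated reaction directly.
- Comparing your band with a ladder of known mass gives a rough figure, which is usually enough to even out inputs.
- A column or bead cleanup makes the NanoDrop reading meaningful, though you'll lose some product.

Just avoid using the current readings to normalise samples or judge whether a PCR worked, because even a failed reaction will read about the same. For the genotyping, carry on with the volume and dilution you're already using.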